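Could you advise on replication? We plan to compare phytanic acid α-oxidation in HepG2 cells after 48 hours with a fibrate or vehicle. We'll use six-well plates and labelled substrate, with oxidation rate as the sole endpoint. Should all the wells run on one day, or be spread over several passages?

Replication helps only if the cells perform the reaction, and a permanent line can lack a pathway that its parent tissue has. The hepatocyte line IHH, for example, lacks PEX7, the receptor that imports PTS2-bearing enzymes into peroxisomes. Its α-oxidation is crippled despite normal catalase staining, so repeats would just measure a residual rate more precisely.

That problem requires failed PTS2 import. Your cells are HepG2, which import these enzymes and are suitable for α-oxidation, so an ordinary design will do.

Start with about four independent passages on separate days, each with triplicate treated and vehicle wells. Express rates in pmol per hour per mg protein, average each triplicate, and compare the treatments paired by passage.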